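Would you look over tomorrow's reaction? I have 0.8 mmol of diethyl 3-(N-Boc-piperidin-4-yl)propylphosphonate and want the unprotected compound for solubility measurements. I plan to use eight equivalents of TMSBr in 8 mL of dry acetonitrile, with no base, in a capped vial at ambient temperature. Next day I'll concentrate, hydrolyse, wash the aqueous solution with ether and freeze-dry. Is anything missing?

I'd think about the hours your product spends in the mixture that made it. Conditions chosen for one task keep acting on anything susceptible, and the new compounds get counted as the one you wanted. Plant biochemists run into this when mildly acidic extracts convert arogenate to phenylalanine, which they then credit to the plant.

Your mixture will accumulate 1.6 mmol of ethyl bromide while the amine loses its Boc group. Any N-ethyl product will probably stay in the water through your ether wash, so you would be measuring the solubility of a mixture.

That alkylation can happen at ambient temperature, and skipping base won't reliably stop it, because there may be too little acid to protonate the nitrogen. Add dry 3-mercaptopropyl silica and triethylamine before the TMSBr. The evidence is limited to one compound family, so test a portion with three to four equivalents each of thiol and base. Add TMSBr at 0 °C, warm, and follow by LC-MS. Filter, evaporate and hydrolyse, washing the silica with aqueous methanol to recover product. Remove triethylammonium by ion exchange, and only then check for N-ethyl signals near 3.2 ppm.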